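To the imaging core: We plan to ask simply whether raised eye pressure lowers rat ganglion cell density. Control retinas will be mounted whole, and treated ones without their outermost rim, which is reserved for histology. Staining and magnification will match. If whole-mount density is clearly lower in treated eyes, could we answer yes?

Reply: You could, given the direction of the error. Setting aside a distinctive fraction skews what remains, much as a seawater filter underrepresents the tiny microbes that pass through it. Removing the sparse retinal rim lowers total counts and raises density, so unequal mounts normally need comparing within one disc-aligned region that they all retain.

To mislead you, though, that bias would have to create a deficit. Only your treated retinas lose the rim, which makes them look denser. It could shrink a real deficit, but cannot produce one.

Go ahead with whole-mount densities, one per animal. A clearly lower treated value answers your yes-or-no question without further alignment.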